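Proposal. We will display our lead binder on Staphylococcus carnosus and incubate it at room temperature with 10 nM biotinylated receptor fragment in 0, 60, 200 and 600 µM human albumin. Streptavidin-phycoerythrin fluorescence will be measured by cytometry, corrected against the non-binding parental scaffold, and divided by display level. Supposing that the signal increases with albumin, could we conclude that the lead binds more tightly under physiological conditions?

Review. My concern is that a component included to imitate the natural surroundings is far more plentiful than the molecules under study. At such levels, otherwise negligible side effects can move a measurement. Yeast growers see a similar pattern when citrate-phosphate, supplied just to hold a neutral pH, delays growth for reasons unknown.

Your plentiful component is albumin, and its effect happens to run upward. In this assay, hundreds of micromolar can brighten target binders generally, although the evidence is thin and the cause unsettled. You could thus credit the lead with an improvement that belongs to the assay. The parental scaffold will not warn you, because cells that bind no target stay at background.

Please take an unrelated binder of the same fragment, with no albumin affinity, through all four concentrations, and check that the display tag does not bind albumin. If both binders rise while the parental scaffold stays flat, report that target binding is retained. To claim tighter binding, you would need target titrations with and without albumin, with their plateaus fitted separately, or independent kinetic measurements.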